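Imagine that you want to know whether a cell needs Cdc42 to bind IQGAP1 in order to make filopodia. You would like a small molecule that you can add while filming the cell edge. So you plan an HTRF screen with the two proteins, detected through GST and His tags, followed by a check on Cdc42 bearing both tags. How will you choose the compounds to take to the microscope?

Test the tags alone before you throw anything away. Titrate each hit against His-GST and your dual-tagged Cdc42, both at 100 nM, with matching antibodies and buffer. If His-GST falls at similar doses, drop the compound. If His-GST holds steady, keep it, whatever the Cdc42 control does.

Why bother? Because some compounds that break up native Cdc42–IQGAP1 also dim dual-tagged Cdc42 with no partner in the well. Call them all artefacts, and you may lose your probe before you have seen a single filopodium.

For those that dim only the Cdc42 control, I suggest thermophoresis with GST-free Cdc42 and an unrelated protein, tagged and labelled alike. You want a dose response from Cdc42 alone. Then check all your survivors by native co-immunoprecipitation, and measure EGF-induced Cdc42 activation in cells. Compounds with this pattern don't all block activation, and you will need to know whether yours does to interpret your films.

So take to the microscope the compounds that spare His-GST and hold up in those follow-ups.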